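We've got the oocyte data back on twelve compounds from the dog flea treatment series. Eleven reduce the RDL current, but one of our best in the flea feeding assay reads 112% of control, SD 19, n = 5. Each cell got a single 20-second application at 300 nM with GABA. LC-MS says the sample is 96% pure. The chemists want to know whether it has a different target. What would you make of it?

I wouldn't invoke a different target yet. My best bet is that one 20-second application misses the block. Lipophilic RDL blockers can take minutes to equilibrate, partly because tubing and yolk soak them up, and some need repeated channel opening. An antagonist can even enlarge the first response and inhibit only later ones, as lotilaner does when it arrives with low GABA on Drosophila RDL. That may not hold for your compound, and your 112% (95% confidence interval roughly 88 to 136%) doesn't establish potentiation.

Get stable responses at about the GABA EC50, then preincubate for five minutes and pulse GABA every minute or two with compound present until the response plateaus. Try 300 nM and 3 µM, solubility permitting, alongside a time-matched vehicle control and an active analogue. Make fresh dilutions in glass. Block that builds with time would settle it.

Preincubation would hide an initial overshoot. To check for one, get stable responses at about EC10 in unexposed cells, then co-apply compound for five 30-second pulses at one-minute intervals, comparing each separately with the last control.

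If it never blocks, measure the concentration leaving the perfusion line by LC-MS, since purity says nothing about precipitation or adsorption. Check too that both assays used the same batch.

The next possibility is that the flea converts it to an active metabolite. Ask the chemists whether it has a cleavable group or oxidizable sulfur that the other eleven lack, and test the likely product on oocytes. Also check that your RDL matches the fleas in species and resistance genotype.

If delivery is good and those explanations fail, try the glutamate-gated chloride channel and compare poisoning signs with those of its analogues. For now, tell the chemists that it showed no block in one brief exposure and is worth keeping in the series.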